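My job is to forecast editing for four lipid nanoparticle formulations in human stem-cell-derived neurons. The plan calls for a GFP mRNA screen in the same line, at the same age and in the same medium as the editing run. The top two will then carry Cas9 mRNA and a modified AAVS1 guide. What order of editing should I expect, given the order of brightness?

Anyone would ask whether the screening cells represent the target cells, but here they are identical.

The freight isn't, though. Whenever delivery systems are sorted using a dummy load, the sorting misses any difficulty peculiar to the real one, and each system may cope with that difficulty differently.

My dummy is one compact transcript. The real load is a long transcript plus a tiny guide, which probably get packed, protected or freed differently. Cutting to two could remove the strongest editor, and I'd report the better survivor as the best available.

I have to enter the order as unknown. Even within the same human neurons, GFP can rank particles wrongly for editing, and by a wide margin. The evidence is narrow and offers no conversion factor.

I'll use fluorescence just to confirm delivery and spot toxicity, and take all four forward. Each gets Cas9 mRNA and guide at 1:1 by mass, in triplicate, at 125 ng total RNA per 20,000 cells in 100 µL and at one lower dose. I'll write down an order once I have day-14 indel fractions and viability.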